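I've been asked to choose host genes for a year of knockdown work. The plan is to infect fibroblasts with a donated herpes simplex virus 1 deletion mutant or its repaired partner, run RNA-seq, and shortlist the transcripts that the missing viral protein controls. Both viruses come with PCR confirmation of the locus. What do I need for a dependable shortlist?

My shortlist assumes that only the deletion separates these viruses. Yet a supplied pair can be correct at the locus and differ by about a dozen protein-altering mutations elsewhere. Any effects of those would recur in every replicate.

I'll sequence the whole genomes of both working stocks, align the reads to one reference, and check that they share essentially all near-fixed variants outside the deletion. If they don't, I'll need independent, sequenced mutants to confirm the expression changes. The knockdowns will wait until I have matching backgrounds or that confirmation.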